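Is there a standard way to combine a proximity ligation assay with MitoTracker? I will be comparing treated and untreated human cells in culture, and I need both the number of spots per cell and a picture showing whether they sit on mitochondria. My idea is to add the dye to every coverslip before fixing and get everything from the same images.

Seed two sets per condition. Experience at the bench is that MitoTracker-loaded samples show fewer spots, so your plan risks an undercount of unknown size. The dye may be responsible, though comparing single planes with projections could also explain it, which makes splitting the sets a precaution.

Stain only one set, then process both together. On the dye-free set, make maximum projections of whole-cell stacks, apply one threshold from dye-free negative controls, and divide spots by nuclei. Use single planes of the stained set for your picture, since projections create false overlap.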